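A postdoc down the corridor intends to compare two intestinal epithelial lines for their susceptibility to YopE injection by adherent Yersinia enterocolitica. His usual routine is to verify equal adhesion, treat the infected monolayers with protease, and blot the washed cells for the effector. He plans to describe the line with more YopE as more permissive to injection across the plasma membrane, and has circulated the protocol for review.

The protocol needs separate counts of internal and external bacteria. Protease cannot reach effector held or released by bacteria inside cells, and equal adhesion does not guarantee equal entry. With Pseudomonas ExoS, the rat carcinoma lines MTC and MTLn3 can bind similarly yet differ several-fold in uptake and protected effector. Whether Yersinia behaves this way in his lines is something to check.

On slides infected in parallel, he can label outside bacteria with an antibody to their lipopolysaccharide, then fix, permeabilize and label all bacteria in a second color. Unpermeabilized controls should show both colors on every labeled bacterium. He should score about 150 cells per condition across several infections, taking those bacteria with just the second color as internal.

If the line richer in YopE consistently contains more bacteria, the blot is ambiguous. That would neither identify the protein's source nor justify dividing by uptake. Similar counts would not prove injection either.

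He should report protected, cell-associated YopE together with the counts, and withhold the injection claim unless both lines essentially lack internal bacteria and match in adhesion and viability.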